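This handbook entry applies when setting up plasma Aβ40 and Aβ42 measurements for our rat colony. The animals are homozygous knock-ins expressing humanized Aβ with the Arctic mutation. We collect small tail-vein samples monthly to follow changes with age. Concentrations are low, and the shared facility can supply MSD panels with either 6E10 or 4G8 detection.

Try both detectors on pooled rat plasma before adopting either.

1. Include 4G8 even though Arctic alters its epitope. Limited evidence favors it in young Arctic mouse brain, but rat plasma needs its own check.
2. Dilute identical aliquots serially from 1:4, because peptide in buffer cannot reveal plasma interference.
3. Select the kit that quantifies each peptide at the highest dilution with sound linearity and spike recovery, since this measures usable sensitivity.
4. Treat concentrations as relative until calibrated with Arctic peptides, because even the better detector may read low.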